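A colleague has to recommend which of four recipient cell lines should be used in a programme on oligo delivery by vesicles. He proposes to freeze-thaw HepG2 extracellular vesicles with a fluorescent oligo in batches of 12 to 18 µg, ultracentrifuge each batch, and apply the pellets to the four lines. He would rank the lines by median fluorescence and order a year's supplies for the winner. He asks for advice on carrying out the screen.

I would change the sample preparation before spending anything on this ranking. At around 15 µg, freeze-thawed HepG2 vesicles lose nearly all their oligo signal on capture beads after a single ultracentrifugation. Whether the vesicles go missing or loosely attached oligo comes off is uncertain. Either way, you could be giving all four lines very little cargo and choosing a winner from differences in background.

Run the screen this way instead.

1. Load the vesicles by freeze-thaw and pool the batches, so that every line gets the same material.
2. Seed equal numbers of cells and add equal shares of the unspun mixture.
3. For every line, set up wells with free oligo at the same final concentration. For example, 1 nmol in 250 µL calls for a 4 µM control.
4. After 4 or 8 hours, wash, fix and run flow cytometry.
5. Compare each line with its own free-oligo control, and rank the gains. The brightest line might simply take up free oligo well. Use independent repeats, as the gains may be small.

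If the programme will eventually need purified vesicles, test the cleanup separately. Take two 15 µg portions of one loaded prep and spin one. Capture each on 4 µL of 4 µm aldehyde/sulfate latex beads, include an oligo-only control, and measure oligo and CD63 intensities. Dilute the portions equally until CD63 tracks vesicle amount, because full beads can conceal a loss.

A fall in both signals points to vesicle loss or poor capture, so try a larger prep and check again. A fall in oligo alone points to leakage or loose binding, which scaling up may not fix. If both persist, go on to confirm delivery on cells.

Base the order on the gain that the whole mixture gives over free oligo in each line.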